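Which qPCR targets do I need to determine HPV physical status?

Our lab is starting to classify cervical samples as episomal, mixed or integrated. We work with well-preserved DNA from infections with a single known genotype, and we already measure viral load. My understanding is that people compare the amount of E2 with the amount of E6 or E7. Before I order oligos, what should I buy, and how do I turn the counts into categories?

Buy six genotype-specific primer and hydrolysis probe sets. One is the E6/E7 reference, and the other five should together span E1, E2, E4/E5, L2 and L1 almost continuously. Make all six products similar in size, around 1–2 kb.

Coverage is what counts, because a template stops amplifying only when the stretch being copied is severed or lost. Integration can open the virus well away from a small E2 target, even in the capsid genes. With E2 alone, expect to miss about one integration in four. Spanning the whole region brings that below roughly one in ten, at little cost in specificity. How much comes from longer products and how much from extra regions is unsettled, though running short assays for the same genes alongside would let you check.

Amplify each target separately, allow longer extension, and verify efficiency on individual standard curves. Divide the smallest of the five counts by the reference count. Start with below 0.1 for integrated, 0.1–0.9 for mixed and above 0.9 for presumed episomal, adjusting the top threshold against intact controls. Treat negatives cautiously at high viral loads, and never as excluding precancer.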